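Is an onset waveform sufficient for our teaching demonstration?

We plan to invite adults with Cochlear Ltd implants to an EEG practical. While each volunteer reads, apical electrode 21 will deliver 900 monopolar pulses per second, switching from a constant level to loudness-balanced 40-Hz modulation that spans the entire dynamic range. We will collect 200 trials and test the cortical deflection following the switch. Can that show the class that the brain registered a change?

Yes. That deflection, the cortical change response, becomes a poor guide when modulation is shallower. In adults stimulated your way, 200 trials usually miss it at 25–75% of the dynamic range, even though most have neural activity locked to the modulation at 50–75%.

Your modulation covers the whole range, where the two responses turn up about equally often. You are also asking only whether a change registered, which is exactly what the deflection shows. Low-pass filter at 14 Hz, test the waveform after the switch with Hotelling's T², and run the practical as planned.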